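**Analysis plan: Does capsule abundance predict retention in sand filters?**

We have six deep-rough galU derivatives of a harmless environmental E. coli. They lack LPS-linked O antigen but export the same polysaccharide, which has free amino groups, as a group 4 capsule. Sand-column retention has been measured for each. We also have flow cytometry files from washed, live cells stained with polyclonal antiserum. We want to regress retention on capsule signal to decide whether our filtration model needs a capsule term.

The predictor will first be remeasured on cells fixed before any wash. Live staining of such strains can be weak and erratic, probably because loose capsule detaches, so the existing values could flatten or distort the slope. Although the amino groups raise concern about epitope damage, polyclonal binding can survive formaldehyde, and those groups probably let it cross-link the capsule in place. Fixing only after staining comes too late.

1. We will grow independent cultures of each derivative from OD600 0.05 to 0.5 and pellet them once, gently, without washing.
2. Cells will be resuspended at 2 × 10^7 per mL in PBS with 0.5% formalin, about 0.2% formaldehyde, and agitated overnight at room temperature. Tris, glycine and BSA consume fixative and will be excluded.
3. After washing, cells will receive antiserum for one hour at 4°C. We will titrate from 1:500 to 1:10,000 for the best separation from a polymer-negative strain.
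4. We will wash in PBS with 1% BSA, apply fluorescent secondary antibody for one hour on ice, wash, post-fix in 4% formalin in PBS for 20 minutes on ice, and acquire.
5. Capsule signal will equal mean stained fluorescence minus mean secondary-only fluorescence.

Because support for this treatment comes from one polymer, we will initially split several cultures between live and fixed staining, with polymer-negative and preimmune controls in both arms. We will adopt fixation if the specific signal becomes stronger and steadier while controls remain negative. If the signal falls, we will shorten fixation. Dot blots of washes will test for shedding, and an antibody against a periplasmic protein will check that internal polymer remains inaccessible.

Retention will then be regressed on each derivative's mean validated signal, and the slope and its confidence interval will guide the modeling decision. The old values will not be rescaled, since no general correction factor exists.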